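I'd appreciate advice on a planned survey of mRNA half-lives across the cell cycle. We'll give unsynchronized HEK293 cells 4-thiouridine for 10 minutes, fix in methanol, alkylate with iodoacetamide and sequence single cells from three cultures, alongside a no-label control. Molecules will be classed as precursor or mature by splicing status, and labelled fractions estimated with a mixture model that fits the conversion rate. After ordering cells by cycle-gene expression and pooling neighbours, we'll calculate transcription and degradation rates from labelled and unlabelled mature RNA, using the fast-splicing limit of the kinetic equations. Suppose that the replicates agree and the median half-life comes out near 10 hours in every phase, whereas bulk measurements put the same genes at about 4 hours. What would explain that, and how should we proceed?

Let's convert the half-lives into what we measure. In ten minutes, a four-hour half-life gives about 2.8% new RNA, while ten hours gives 1.1%. We are seeing 40% of the expected signal, as though labelling lasted four minutes. Losing six minutes would barely affect a bulk experiment lasting hours, but would affect all our cultures and phases alike.

First, 4-thiouridine must enter cells and accumulate as its triphosphate. That takes minutes, so early transcripts carry few conversions and look old. Our mixture model fits its rate mainly from the better-labelled molecules and cannot fully recover the others. The no-label control measures false positives, so it cannot reveal this loss.

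Second, the fast-splicing limit needs processing to be fast relative to the pulse, as well as to decay. With a mean splicing time of roughly five minutes, first-order kinetics gives only about 57% of the assumed labelled mature RNA at ten minutes. The actual loss may be smaller, because exonic reads from precursors are often classed as mature. Even so, this and a few minutes of uptake delay could together supply the whole discrepancy.

We should therefore read ten hours as a likely short-pulse artefact, with transcription underestimated too. We can first refit with precursors included and finite splicing, to see how much of the gap closes. Then we should label for 15, 30, 60 and 120 minutes, check whether the conversion rate rises, and fit the delay. A pulse near 60 minutes should retain useful phase resolution. Until then, similar medians do not establish that individual genes have constant stability across the cycle.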